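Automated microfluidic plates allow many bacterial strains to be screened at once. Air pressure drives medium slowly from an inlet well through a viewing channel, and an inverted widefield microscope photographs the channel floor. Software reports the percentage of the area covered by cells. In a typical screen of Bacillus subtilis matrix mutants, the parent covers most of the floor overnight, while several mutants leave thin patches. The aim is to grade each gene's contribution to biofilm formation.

Area coverage records where cells are, without testing whether they are attached. At low driving pressure, sedimented cells and loose aggregates can stay on the floor and be scored as biofilm. This adds little to a well-covered channel but may make up much of a sparse one. Mutants that scarcely adhere are consequently graded as intermediate, and replicate plates reproduce the mistake.

The run should therefore end with a period of faster flow, applied equally to all strains.

1. Calibrate on spare channels of the parent. Raise the pressure in increments, and select a level and duration at which free cells are gone and coverage has plateaued without pieces of biofilm breaking off.
2. Convert that pressure to a flow rate, since instrument settings do not transfer between plate designs. In a wide, shallow channel, wall shear stress is approximately 6μQ/(wh²), for viscosity μ, flow rate Q, width w and depth h.
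3. Photograph stored positions, flush every channel with complete medium at growth temperature, and photograph them again. Coverage afterwards divided by coverage beforehand estimates the fraction of covered area retained.
4. Restore the growth pressure and introduce SYTO 9 with propidium iodide. SYTO 9 alone labels dead cells as well as living ones. Record retained coverage, membrane damage and any abnormal filaments.
5. Verify that the parent remained intact, that each candidate mutant grows in liquid culture in the same medium, and that complementation restores coverage that survives flushing.

Grade the mutants on viable, retained cells. Patches that disappear are reported as loosely associated cells, and patches on unflushed plates as aggregates whose attachment is unknown.

The evidence for this bias is qualitative, and no single flush suits every system, so the paired photographs provide the local check. Because a flush can also detach weak but real biofilm, studies of fragile attachment or dispersal should present both measurements.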